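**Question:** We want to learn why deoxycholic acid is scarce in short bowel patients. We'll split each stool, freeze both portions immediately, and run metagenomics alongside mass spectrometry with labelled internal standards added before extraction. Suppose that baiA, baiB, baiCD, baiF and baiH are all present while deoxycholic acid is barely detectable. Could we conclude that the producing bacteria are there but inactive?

**Best answer:** Many would first suspect poor recovery of the bile acid, but your internal standards account for that.

The weaker link is inferring who is present from markers, in a community where their exclusivity hasn't been shown. Other populations may share them, and the intended one gets the credit. Fly researchers meet this with moody-GAL4, a genetic tool for surface glial cells that also acts in deeper glia in young larvae, so its effects can be pinned on the wrong cells.

Your five genes belong to large enzyme families, and bacteria without the pathway can probably supply matches to every one. You might spend months seeking what inhibits a producer that isn't there.

So no: all five can occur in short bowel stool without establishing capacity. Look at baiE, the best guide on present, limited evidence. If it's there, inactive producers become plausible, more so with baiG or baiI, although neither is obligatory. If all three are missing, score the sample negative, provided that sequencing is deep and your references cover uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25 as well as Clostridium scindens. Get your sensitivity from that breadth, because permissive thresholds can pick up baiE-like genes unconnected to a full operon.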